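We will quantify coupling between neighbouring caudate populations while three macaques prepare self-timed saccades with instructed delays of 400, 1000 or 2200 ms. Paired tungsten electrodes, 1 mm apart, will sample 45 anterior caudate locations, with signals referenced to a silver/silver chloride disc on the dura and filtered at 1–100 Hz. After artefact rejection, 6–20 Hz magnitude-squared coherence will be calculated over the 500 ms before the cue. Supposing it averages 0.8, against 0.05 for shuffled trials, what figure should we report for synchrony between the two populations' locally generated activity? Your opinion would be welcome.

Let's write down what each channel contains: activity generated near its tip, plus fields conducted from elsewhere, minus whatever the dural disc records. We want the relationship between the first terms, but the other two are largely shared. The same reference enters both channels, and a distant source looks almost identical at tips only 1 mm apart.

Now we ask whether the shuffle accounts for that. Pairing different trials destroys true local coupling, but it also destroys the match between the shared reference and conducted signals. The real and shuffled data therefore differ in both respects. The 0.05 mainly reflects finite sampling and any trial-locked activity, so subtracting it leaves the contamination intact.

How much contamination would we need? Suppose the local populations are completely independent and equally strong, and a common signal supplies a fraction f of each channel's power. Magnitude-squared coherence is then f squared, so 0.8 requires about 89% shared power, or a common signal roughly three times the local amplitude. That is quite plausible here. Caudate neurons have roughly radial dendrites and no layered alignment, so their fields largely cancel, whereas cortex generates strong 6–20 Hz fields, including directly beneath our reference. Artefact rejection will not remove this ordinary brain activity, and averaging 45 locations preserves the bias.

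So we cannot report any figure for locally generated synchrony from these data, whether 0.8 or 0.75. We can report 0.8 as coherence between dura-referenced potentials, probably inflated substantially by shared signals, while the local value could be anywhere from near zero to high. To estimate it, we should record with closely spaced contacts at each site and compare independent bipolar or current-source-density signals that share no contact, ideally supported by spike correlations. Subtracting our two existing electrodes leaves only one signal. Imaginary coherence could reveal lagged coupling in the present recordings, but would also discard real zero-lag synchrony.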